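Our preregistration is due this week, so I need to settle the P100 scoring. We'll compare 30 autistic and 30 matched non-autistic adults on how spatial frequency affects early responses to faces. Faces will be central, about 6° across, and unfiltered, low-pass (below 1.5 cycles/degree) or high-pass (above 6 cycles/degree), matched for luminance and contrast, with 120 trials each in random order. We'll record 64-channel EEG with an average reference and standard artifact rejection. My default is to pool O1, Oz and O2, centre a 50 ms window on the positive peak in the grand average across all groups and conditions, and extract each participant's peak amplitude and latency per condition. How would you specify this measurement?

Noise is the first consideration. If about 100 trials survive, 10–15 µV of background EEG averages down to 1–1.5 µV. That is adequate for a P100 of several microvolts, although peak picking inflates weak or noisy responses. Choosing the window from both groups together avoids selecting for a group difference.

Pooling conditions additionally assumes that they share a component at about the same time and place. Here the cutoffs correspond to below 9 and above 36 cycles per face. Fine detail is processed more slowly, even at matched physical contrast, so a high-pass delay of 15–30 ms is plausible, though labs differ on whether that peak comes earlier or later. Individual variation adds perhaps 10–15 ms either way. A window extending only 25 ms from a peak dominated by the other two conditions could therefore miss many high-pass peaks.

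Polarity matters too. Fine central patterns tend to evoke a midline occipital negativity at roughly 80–110 ms, although results with high-pass faces are mixed. At O1, Oz and O2, this could occupy much of the window, making the maximum merely its final sample. A group difference in that negativity could then be scored as a P100 effect. Widening the window would not remove the overlap, whereas lateral sites should reduce it.

The preregistration should therefore specify pooled PO7 and PO8, with a separate 50 ms window for each condition, centred on the first positive peak between 80 and 180 ms in that condition's average across both groups. Amplitude is the mean within that window. Latency is each participant's largest positive local peak within 40 ms of the centre, scored as missing if none exists, so that a window edge never counts as a P100.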